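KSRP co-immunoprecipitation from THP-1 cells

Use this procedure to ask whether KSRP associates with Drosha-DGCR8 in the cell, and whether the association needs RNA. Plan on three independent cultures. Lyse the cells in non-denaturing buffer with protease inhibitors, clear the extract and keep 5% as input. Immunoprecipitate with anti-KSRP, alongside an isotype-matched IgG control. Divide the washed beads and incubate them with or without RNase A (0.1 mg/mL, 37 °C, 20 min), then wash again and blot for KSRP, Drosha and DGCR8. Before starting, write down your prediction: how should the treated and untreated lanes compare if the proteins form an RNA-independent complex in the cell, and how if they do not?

If I imagine getting this wrong with clean IgG lanes and good inputs, the likeliest error is calling an RNase-resistant signal a cellular protein complex. Which step could fool me?

One is lysis, since partners could meet only in the extract and IgG wouldn't reveal it. But KSRP, Drosha and DGCR8 already share the nucleus, and extraction dilutes them, roughly tenfold to a hundredfold. A new protein contact tight enough to form there and survive washing and 20 minutes at 37 °C would probably also form in the cell. The easier way for these proteins to meet after lysis is on released RNA, which the digestion addresses. I therefore think this is an unlikely source of a strong resistant signal.

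The other is an RNA bridge that survives digestion, such as a protein-covered pri-miRNA hairpin. This generous RNase dose should cut ordinary exposed tethers, though a short protected segment could remain. That limits how literally I take RNA independence, and I could check a positive result by adding a nuclease that also cuts duplexes.

My prediction is that an RNA-independent complex gives similar Drosha and DGCR8 signals in treated and mock-incubated lanes, relative to recovered KSRP and well above IgG. If RNA holds them together, both should fall sharply with RNase while KSRP stays. If there is no stable association, both lanes should resemble IgG. I'd run it as written and read persistence as support for an RNase-resistant association, without claiming direct binding.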